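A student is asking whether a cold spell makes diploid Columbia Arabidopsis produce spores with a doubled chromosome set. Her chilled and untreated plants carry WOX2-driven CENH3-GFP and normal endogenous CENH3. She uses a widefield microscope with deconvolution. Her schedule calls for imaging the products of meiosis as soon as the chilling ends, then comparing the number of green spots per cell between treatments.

Sampling straight after chilling means that the cells which underwent meiosis in the cold will still be very young.

**1. Why would her schedule miss doubled spores?**

WOX2-driven labeling has not yet appeared in those cells. What they typically show is a single green autofluorescent dot, present in meiocytes, tetrads and young microspores regardless of any transgene. Haploid and unreduced spores could therefore both score one. Deconvolution cannot help, because the dot is real light from the specimen. It disappears only at the mid-uninucleate stage.

**2. What should she do instead?**

She should let the affected cells reach the late uninucleate stage, when the reporter is visible and the single nucleus is still decondensed. Her promoter is suitable, and she must retain endogenous CENH3 because the fusion cannot substitute for it.

Findings from other laboratories are mixed, so she should locate the window on her own instrument. This requires bud series from diploid reporter and nontransgenic plants, with identical exposure and processing. The right stage has clear nuclear dots in the reporter and no dot in the control.

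She should then sample on successive days, choosing enlarged, vacuolate, single-nucleus spores by appearance, since cold slows development. Cells with mitotic doublets are excluded, as is older pollen with diffuse vegetative signal and condensed generative or sperm nuclei. For each treatment, she should aim for three replicates of at least 100 whole-nucleus stacks, noting oversized or bright dots that may be merged centromeres.

**3. How should she read the resulting histograms?**

Untreated spores should peak at five, with a small tail below. A second cluster at or just below ten after chilling probably represents unreduced spores. Because merging lowers counts, four dots do not establish a lost chromosome. That claim would need meiosis II spreads and a search for micronuclei in tetrads.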